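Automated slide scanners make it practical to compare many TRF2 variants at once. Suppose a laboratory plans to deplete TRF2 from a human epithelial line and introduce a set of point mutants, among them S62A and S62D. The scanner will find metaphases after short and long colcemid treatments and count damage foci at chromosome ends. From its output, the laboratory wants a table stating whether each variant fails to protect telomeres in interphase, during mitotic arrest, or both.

The scanner must also collect untreated interphase nuclei. It is customary to treat foci after 2 h of colcemid as inherited from interphase, and the increase by 24 h as mitotic. Yet in TRF2-depleted immortalised human fibroblasts, introduced S62A and S62D protect interphase telomeres and still allow metaphase foci at 2 h. This mismatch is known from one fibroblast line. Whether it holds in epithelial cells is not established, so measure each variant as follows.

1. Prepare the mutants, a wild-type rescue, depleted cells without rescue and undepleted cells. The unrescued cells demonstrate that interphase damage can be detected. The undepleted cells display the normal rise during long arrest, which overexpressed wild-type TRF2 suppresses in fibroblasts.
2. Divide each culture into three. Fix one part untreated, and make spreads from the others after 2 h and 24 h in 100 ng/mL colcemid.
3. Count sites where γH2AX coincides with telomeres, scoring interphase nuclei in the first sample and metaphases in the other two.
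4. Compare each mutant with the wild-type rescue, nuclei against nuclei and spreads against spreads. The preparations resolve telomeres differently, so their raw counts are not interchangeable.
5. Export all three counts. A difference alone discards any mitotic damage present by 2 h. Where a mutant has an excess only in spreads, its early count cannot represent interphase.

Why should a protective allele give such early foci? Probably the Ser62 changes shorten the lag before arrested cells lose protection, which normally appears to be about four hours. They might instead expose telomeres in late G2 or at every entry into mitosis, which counts of unstaged nuclei would miss. The procedure does not depend on choosing between these explanations, because under either one the early count misrepresents most of interphase. Fill the table's interphase column from nuclei, and give each arrest time a column of its own.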